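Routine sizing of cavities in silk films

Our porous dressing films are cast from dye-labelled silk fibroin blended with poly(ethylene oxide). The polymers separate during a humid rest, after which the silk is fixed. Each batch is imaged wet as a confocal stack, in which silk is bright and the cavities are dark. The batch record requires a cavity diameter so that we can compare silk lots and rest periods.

The diameter we record is the span between cavity walls. During the rest, beads of silk can become enclosed in growing cavities, and distance-based software then reports the gap between bead and wall, which may be about half the span. A single lot can thus seem finer than the others despite flawless segmentation.

1. Page through each stack in search of enclosed beads, because a lot may be affected alone. Long rests deserve the closest attention. Omit steps 3 and 4 if no batch has any.
2. Even out brightness over depth and make a binary image. Archive it for phase fractions, in which beads rightly count as silk.
3. List the separate silk objects using 3D connectivity, and mark those lying entirely within a cavity. Working plane by plane would also catch real bridges. View objects cut by the stack boundary individually, as they may join a wall outside it.
4. On a working copy, turn the marked beads into cavity, so that distances extend to the true walls. Enter their share of the volume in the record.
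5. Set the voxel size and analyse both images with common settings, so that the effect of the beads is visible. Specify whether you used mean local thickness (volume-weighted) or double the peak distance (largest inscribed sphere).
6. Use the line tool to measure full spans, disregarding beads, because automatic bead removal is not yet well proven. Repeat on bead-free films to establish the difference due to technique. If beads cannot be told apart from walls, enter these spans, marked "manual".
7. Confirm that cavities fit within the imaged depth, since clipping distorts their size. If they do not, extend the stack or record in-plane widths for all batches.
8. Chart diameter against rest period by lot. Do not reject a lot for a shortfall that disappears once beads are reassigned, because its wall spacing is normal.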